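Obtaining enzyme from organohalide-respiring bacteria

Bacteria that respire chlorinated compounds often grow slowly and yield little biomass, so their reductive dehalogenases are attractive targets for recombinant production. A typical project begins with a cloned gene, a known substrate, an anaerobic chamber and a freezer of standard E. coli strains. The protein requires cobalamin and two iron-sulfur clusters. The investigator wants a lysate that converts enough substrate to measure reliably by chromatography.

Begin with the gene under a trc promoter in DH5α. Although normally reserved for cloning, this strain can deliver considerably more activity than the customary BL21(DE3), even relying on its own B12 transport. For a further gain of up to about twofold in cobalt content and activity, supply btuCEDFB on high-copy pRSFDuet. That vector is nominally T7-driven, yet it can help without T7 polymerase. Because the mechanism and generality remain uncertain, verify the choice by measuring product per amount of cells anoxically, changing only the host, and then replacing only the helper with empty vector.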